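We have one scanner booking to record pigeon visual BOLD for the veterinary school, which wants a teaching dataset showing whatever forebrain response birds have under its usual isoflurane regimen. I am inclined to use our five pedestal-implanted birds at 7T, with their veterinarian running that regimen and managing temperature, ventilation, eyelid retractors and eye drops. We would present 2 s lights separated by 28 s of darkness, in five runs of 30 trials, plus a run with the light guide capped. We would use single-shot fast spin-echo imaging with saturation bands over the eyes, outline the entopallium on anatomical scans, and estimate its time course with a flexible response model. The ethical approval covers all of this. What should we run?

Isoflurane dilates cerebral vessels and dampens neural activity, so the response could be small, late or absent. That would worry me if I were trying to describe awake vision, but the school wants to see what happens under this very regimen. Changing the anaesthetic would answer a different question. My concern is therefore whether anything else could erase a response or manufacture one.

The retractors keep the light path open but also expose the cornea to drying, which the drops address. Ventilation alters carbon dioxide and hence blood flow, but the veterinarian is managing it along with temperature. The pedestals hold the head still at the cost of possible field distortion, on top of that from the air spaces in a pigeon's skull. Fast spin-echo refocuses most of this, and I accept its lower BOLD sensitivity in return for usable images. Its refocusing pulses and the saturation bands deposit some heat, though I doubt enough to matter with temperature controlled. The bands also suppress any brain they cross, but that would be obvious during ordinary positioning, and they keep signal from moving eyes from ghosting into the forebrain.

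Switching the light could introduce electrical artefacts or an audible cue, and the capped run should reveal either if substantial. Outlining the entopallium anatomically stops me from selecting flattering noise, while the flexible model allows for an unfamiliar response shape. Twenty-eight seconds is probably enough for recovery from so brief a stimulus, and 150 trials per bird give a fair chance of seeing a weak signal. Even a flat time course with its uncertainty would meet the teaching brief.

I will run the protocol as proposed on all five birds, with five stimulus runs and the capped run, about 90 minutes of functional imaging each. The school will get each bird's entopallial time course beside its control, whatever shape it takes.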